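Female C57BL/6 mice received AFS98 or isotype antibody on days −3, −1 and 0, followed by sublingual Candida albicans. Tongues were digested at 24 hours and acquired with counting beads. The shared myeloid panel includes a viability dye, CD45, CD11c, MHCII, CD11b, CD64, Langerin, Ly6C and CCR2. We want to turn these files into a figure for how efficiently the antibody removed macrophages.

Split the live CD45⁺CD11c⁺MHCII⁺ gate by Langerin before calculating anything. The reason follows from what fills it:

Total = D + R + M.

Here D is Langerin⁺ dendritic cells, R is Langerin⁻ residents, and M is recruited monocyte-derived cells. Four days of CSF1R blockade removes most of D in infected tongue, while R + M stays roughly unchanged. The total therefore falls only by about D, far less than other organs would suggest. Gating on CD64 cannot isolate macrophage loss, because D is CD64-high too.

Subdivide by CD11b, then calculate for each subset:

Cells per tongue = (cell events ÷ bead events) × beads added ÷ fraction of tongue stained.

Infection alone lowers D and raises R + M, so divide treated counts by infected isotype counts. Success means a ratio well below one for Langerin⁺ cells, even with Langerin⁻ ratios near one.

Since M could conceal a fall in R, separate recruits using Ly6C and CCR2. These expectations rest on limited evidence, so test for partial resident loss in uninfected mice with and without antibody.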